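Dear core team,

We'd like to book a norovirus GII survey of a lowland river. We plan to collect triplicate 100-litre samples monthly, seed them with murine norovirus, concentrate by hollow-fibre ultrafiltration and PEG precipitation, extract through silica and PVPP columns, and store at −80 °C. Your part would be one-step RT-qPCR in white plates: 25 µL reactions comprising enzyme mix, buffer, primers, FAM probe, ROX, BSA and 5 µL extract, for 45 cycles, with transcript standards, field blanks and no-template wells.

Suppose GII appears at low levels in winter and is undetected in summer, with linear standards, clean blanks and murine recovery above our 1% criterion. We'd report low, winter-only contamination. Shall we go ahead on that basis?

I'll start with how much river reaches a well. If 100 litres ends up as roughly 100 µL of extract, each 5 µL represents about five litres. At 50% recovery, a detection limit of around five copies corresponds to about two copies per litre. At 1%, it corresponds to about a hundred. Both samples would pass your criterion, yet their sensitivity differs roughly fiftyfold, which could exceed the gap between a low winter signal and a non-detect.

That matters if losses follow the seasons. Ultrafiltration and PEG concentrate organic matter along with virus, and summer algae or humic-rich low flows could overload the columns. PVPP and BSA help, but their capacity is finite: even 0.01% carryover from roughly 500 mg of dissolved organic carbon leaves a few micrograms per well. That could inhibit the enzymes or quench FAM, and ROX would not reliably correct either effect. Clean transcript standards never meet this material. The murine virus does, but a 1% pass mark tolerates substantial suppression, and the two assays may respond differently.

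I'm less worried about false winter positives, given the clean blanks, or about decay at −80 °C. Forty-five cycles is also enough to reveal a few amplifiable copies. A winter peak is biologically plausible, but poor recovery could make winter levels look low while hiding summer virus entirely.

I would run the survey with two precautions. First, add a known, modest amount of GII transcript to a parallel well of each extract, compare it with the same spike in water, and dilute or reclean inhibited extracts. Second, use each sample's measured recovery and equivalent volume to report approximate corrected concentrations and detection limits. I'm fairly confident that "low, winter-only" risks overstating the result unless corrected winter levels remain low and summer limits fall well below them. Even then, I'd write "not detected in summer".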